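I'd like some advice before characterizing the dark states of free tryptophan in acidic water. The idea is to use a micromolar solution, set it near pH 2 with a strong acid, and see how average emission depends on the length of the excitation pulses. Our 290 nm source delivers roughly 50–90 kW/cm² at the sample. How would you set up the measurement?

Dissolve the tryptophan in 40 mM HEPES and acidify to pH 2 afterward. You would expect longer pulses simply to lower emission as dark states fill. With little or no buffer, though, emission falls briefly and then increases between 0.5 and 10 µs, where it could disguise triplet relaxation. HEPES at that concentration all but eliminates the increase, even in such acidic solution. If buffer has to stay low, begin by modeling proton exchange in the ground and excited states, using independently measured triplet rates. Otherwise, use the HEPES.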